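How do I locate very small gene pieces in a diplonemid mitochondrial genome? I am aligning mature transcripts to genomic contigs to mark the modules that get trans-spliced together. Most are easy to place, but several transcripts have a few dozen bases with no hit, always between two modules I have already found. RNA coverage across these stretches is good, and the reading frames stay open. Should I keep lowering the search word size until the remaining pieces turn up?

Your unmatched bases all sit at module junctions, which is where diplonemids often have dense A-to-I and C-to-U editing. An aligner gives up at such a cluster, so the end of a known module can look like a separate piece. Shorter words may still fail, and coverage and an open frame are expected under either explanation.

Look beside your existing hits first. In transcript orientation, pull out the DNA after the left hit and before the right hit, a little more than the gap needs. Replace G with A and T with C in the flanks and the cDNA, then carry both alignments into the gap without indels. Return to the real letters and confirm that mismatches are DNA A against cDNA G, or DNA C against cDNA T. A handful of matching positions proves little.

If the flanks account for the stretch, move the boundaries and leave the module count alone. Spare T runs may be added uridines. Check DNA reads to exclude variants.

Tiny modules can be real, so if both flanks fail, search all contigs and raw DNA reads in the same reduced alphabet. Leave anything unplaced as unassigned.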